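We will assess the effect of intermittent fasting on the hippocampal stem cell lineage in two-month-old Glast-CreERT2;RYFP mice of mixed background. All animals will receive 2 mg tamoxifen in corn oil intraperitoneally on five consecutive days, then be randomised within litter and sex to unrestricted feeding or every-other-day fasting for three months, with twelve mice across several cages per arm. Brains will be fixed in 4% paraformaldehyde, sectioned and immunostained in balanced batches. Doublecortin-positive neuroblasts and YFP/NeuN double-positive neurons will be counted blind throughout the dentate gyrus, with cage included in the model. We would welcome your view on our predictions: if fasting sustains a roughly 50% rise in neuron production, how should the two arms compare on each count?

Your two counts cover different stretches of time. Doublecortin marks cells for roughly the first two to three weeks after their birth, so it reports production near the end of the diet. YFP/NeuN cells accumulate from the labelled stem cells, so they report surviving output over the whole three months. A sustained increase should register in both.

One concern is unequal labelling, since Glast-CreERT2 recombines only a proportion of stem cells, and that proportion varies among mice. To erase a 50% rise, though, labelling would have to be about a third lower in the fasting arm. You give tamoxifen before randomising within litter and sex, and although some drug will linger into the first fasts, most recombination will already have occurred. I would expect scatter from this, with little bias.

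Another is that extra production might exhaust the stem cells, leaving fewer neuroblasts at the end despite more accumulated neurons. That could follow a transient burst, but your premise is that the increase is sustained. Similarly, faster maturation could shorten doublecortin expression, but it would need to shorten by about a third to hide the effect, and nothing here suggests so large a change.

I would therefore predict that both counts will be higher in the fasted mice. Doublecortin-positive neuroblasts should be roughly 1.5 times the control number, even though neurogenesis declines with age in both arms. YFP/NeuN neurons should also approach 1.5 times control, provided that survival is similar. Their ratio may be slightly smaller, because the earliest labelled neurons were already on their way before fasting took effect. Compare total numbers per dentate gyrus, since the percentage of YFP cells that are neurons could change little when the whole lineage expands.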